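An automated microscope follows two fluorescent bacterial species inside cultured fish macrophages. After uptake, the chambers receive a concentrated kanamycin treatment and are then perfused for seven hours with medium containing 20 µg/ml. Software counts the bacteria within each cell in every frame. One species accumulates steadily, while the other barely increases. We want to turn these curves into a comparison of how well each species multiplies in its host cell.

Begin with what changes the count. If a species has a constant net intracellular growth rate g, its fold change after time t is S = exp(gt).

The macrophages also pinocytose the perfusate, bringing kanamycin inside. Let D be the accumulated reduction in log growth that this causes. The microscope then records

ln S = gt − D.

For species A and B, it follows that

ln(S_A / S_B) = (g_A − g_B)t + (D_B − D_A).

We want the first term, but measure the sum. A shared reservoir does not remove the second term, since D depends on each species' sensitivity. If B is more sensitive, it can lag even when the true rates are equal. Imaging is as vulnerable as plating, because the drug changes the growth itself.

Nor can D be calculated from killing in medium, where a dose may do little yet still lower intracellular numbers over hours. No safe dose or correction factor is established. We must therefore make D small by ending the exposure early, which gives the procedure.

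1. From killing curves in the imaging medium, choose the lowest dose that kills both species completely within one to two hours.
2. Infect at about one bacterium per cell for an hour, wash three times, and treat for two hours.
3. Flush the chambers and tubing thoroughly, then record the baseline.
4. Perfuse with medium free of all antibiotics.
5. Plate the outflow after flushing, at intervals and at the end, since bacteria can now grow outside and enter cells. Extracellular numbers should stay small relative to the chamber's intracellular total. Otherwise, improve the kill and flushing or shorten the recording.
6. Confirm that the macrophages remain intact, and calculate S as final count / baseline count.

The size of D is unknown for these organisms, so estimate it from parallel chambers as ln S without drug minus ln S with drug. A species gap that appears only under kanamycin and follows sensitivity should not be read as a difference in intracellular fitness.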